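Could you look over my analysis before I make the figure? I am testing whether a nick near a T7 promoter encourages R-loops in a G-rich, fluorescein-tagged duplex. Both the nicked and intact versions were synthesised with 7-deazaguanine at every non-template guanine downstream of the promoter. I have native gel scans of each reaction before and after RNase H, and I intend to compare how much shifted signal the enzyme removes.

Go ahead with that comparison. Subtraction can undercount when the displaced strand folds into a stable G-quadruplex, which may help the R-loop withstand digestion. Reports of that protection are mixed, so test for it if you later use unmodified DNA. Your displaced strands contain 7-deazaguanine, which lacks the nitrogen needed to bond guanines into quartets, so they cannot fold that way.

For each construct, calculate the shifted percentage of total lane DNA, then subtract the percentage remaining after RNase H. A routine time course will confirm that you digested for long enough.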